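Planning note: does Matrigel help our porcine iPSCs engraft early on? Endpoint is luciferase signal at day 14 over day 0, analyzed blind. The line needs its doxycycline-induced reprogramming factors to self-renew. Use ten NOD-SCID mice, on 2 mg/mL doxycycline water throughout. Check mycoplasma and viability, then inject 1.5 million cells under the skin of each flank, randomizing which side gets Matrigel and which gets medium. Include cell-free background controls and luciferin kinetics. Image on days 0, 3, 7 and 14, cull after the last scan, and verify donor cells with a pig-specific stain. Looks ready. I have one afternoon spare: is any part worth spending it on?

Doxycycline keeps the reprogramming factors on, but it also inhibits matrix metalloproteinases and can dampen vessel growth, which could influence how a Matrigel plug is remodeled. The line needs it to self-renew, however, so engraftment under doxycycline is the relevant condition, and withdrawing it would confound survival with differentiation. Its bitterness can reduce drinking, but both flanks share each mouse's exposure, and routine welfare monitoring covers dehydration.

Matrigel supplies growth factors and holds cells in place as well as giving them something to attach to. Those effects are part of the benefit being tested. It can also slow luciferin entry, especially on day 0, which could lower the denominator and inflate the ratio. The planned kinetics address the timing of that signal, and because both sides receive the same cell number, any remaining suppression will be visible in the paired day 0 readings. The scans on days 3 and 7 will also show how the difference develops. Host cells may enter the plug and add bulk, but they carry no luciferase, and the pig-specific stain distinguishes them from donor cells. Cell-free controls cover background from the material itself.

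Putting two grafts in one animal allows some systemic influence between them, but the matrix acts mainly locally, and opposite flanks are far enough apart to image separately. Randomizing sides handles consistent differences in injection or positioning, while pairing removes much of the variation from anesthesia and luciferin dosing. NOD-SCID mice retain some innate immunity to pig cells, but both grafts face it, and any shelter from Matrigel would count as help. Fourteen days would be short for judging teratoma formation, yet it suits early engraftment and limits the chance that large, poorly oxygenated masses distort the light output.

Ten paired comparisons analyzed blind are reasonable for detecting a substantial effect, and mycoplasma and viability are already covered. No part needs the spare afternoon, so run the study as planned.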